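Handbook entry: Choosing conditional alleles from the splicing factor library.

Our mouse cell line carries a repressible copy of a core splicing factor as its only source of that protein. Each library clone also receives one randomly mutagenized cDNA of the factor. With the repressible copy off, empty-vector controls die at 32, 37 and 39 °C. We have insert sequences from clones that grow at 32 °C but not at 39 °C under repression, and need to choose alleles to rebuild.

1. Read the empty-vector result first. Complete gene loss can cause temperature sensitivity when the gene is needed only in the heat, and truncations must then be kept. These controls also die at 32 °C, which excludes that explanation.
2. Set aside clear null alleles as usual, because they could not support the growth seen at 32 °C.
3. Favor missense changes at conserved or buried residues, since these may leave a working protein that fails on warming.
4. Rebuild each change singly and retest at both temperatures, because clones can carry passenger mutations.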